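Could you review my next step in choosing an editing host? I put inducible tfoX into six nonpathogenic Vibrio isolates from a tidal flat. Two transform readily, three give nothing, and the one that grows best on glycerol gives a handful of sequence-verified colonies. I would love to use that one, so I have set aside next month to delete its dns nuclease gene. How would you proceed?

Deleting dns is the customary fix, but preserving donor achieves little if uptake genes are barely expressed. They depend on QstR too, and your glycerol grower may be short of it.

Start by putting tfoX and qstR under one inducible promoter. Test this against your current plasmid and empty vector, using equal DNA, replicates and a ready transformer as control. Score resistant colonies per viable cell. You might gain two orders of magnitude, although precedent is slim. Your other five will probably change little. Revisit dns if competence transcripts induce normally but colonies remain scarce.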